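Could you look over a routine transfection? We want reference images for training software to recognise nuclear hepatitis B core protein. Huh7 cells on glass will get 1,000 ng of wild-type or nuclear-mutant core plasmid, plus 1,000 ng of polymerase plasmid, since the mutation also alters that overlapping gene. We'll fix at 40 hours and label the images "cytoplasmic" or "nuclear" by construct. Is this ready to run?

You are supplying a supporting protein in bulk while treating what you see as normal behaviour. Proteins far above their usual abundance often do things that they otherwise wouldn't, and contrasts fade. In bacterial sensors, for instance, too much of the activator BjaR turns on the reporter without any inducer, so that "off" starts to resemble "on".

Your bulk ingredient is polymerase. The sensor can't tell us what it will do, but experience in Huh7 cells can: extra polymerase tends to keep core in the cytoplasm. Some images labelled "nuclear" could therefore teach your software the opposite pattern.

Change the mix before you start. Keep polymerase plasmid below one-fifth of the core plasmid's mass, say 250 ng with 1,750 ng, for both constructs. That limit rests on one polymerase construct, so also try 0, 60 and 125 ng, topping up with empty vector, and go lower if the mutant becomes more nuclear.

Don't assume that wild type earns the "cytoplasmic" label either, since it can be substantially nuclear early or at low expression. Score it at the same dose and time with the same antibody, check comparable core levels by Western blot, and label cells by what they show.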